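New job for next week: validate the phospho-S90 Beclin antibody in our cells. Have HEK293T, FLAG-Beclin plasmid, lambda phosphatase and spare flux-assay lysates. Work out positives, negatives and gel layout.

I'd use starved, FLAG-Beclin-transfected cells as the positive and the same material treated with lambda phosphatase as the negative. Add an S90A mutant if you can get or make one, because phosphatase shows phospho-dependence but only the mutant shows site specificity.

Transfect 6 cm dishes with about 2 µg of plasmid, alongside empty vector. After 24 to 48 h, leave them fed or give them 1 to 2 h in EBSS, washing gently because 293Ts lift easily. Treat another dish with 100 nM okadaic acid for 1 h, which should boost the signal by inhibiting PP2A.

Lyse with protease and phosphatase inhibitors, pull down the starved sample on FLAG beads, and wash into inhibitor-free buffer, since vanadate, fluoride and EDTA inhibit lambda. Split the beads and incubate for 30 min at 30 °C in lambda buffer with 1 mM MnCl2, with or without 400 units of enzyme. Your spare lysates probably contain inhibitors, so save them for testing endogenous detection. Pick the drug-free ones, because bafilomycin can raise phospho-S90 even in fed cells, possibly through oxidative stress. Using fed plus bafilomycin as a negative could make a good antibody look nonspecific.

On a 10% gel, run ladder, starved empty vector, fed FLAG-Beclin, starved FLAG-Beclin, okadaic acid, starved S90A, mock-treated beads, lambda-treated beads, and your drug-free fed and starved flux lysates. Load about 20 µg of transfected lysate and 40 µg of flux lysate. Block in 5% BSA in TBST and start at 1:1,000 overnight at 4 °C. Probe a duplicate gel for total Beclin and GAPDH, using light-chain-specific secondaries if heavy chain crowds the bead lanes.

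A pass is a band near 60 kDa that rises with treatment and disappears with lambda and S90A while total Beclin holds steady. A band surviving complete dephosphorylation suggests the antibody binds unphosphorylated protein. If only the flux lanes are blank, immunoprecipitate endogenous Beclin from fresh lysate, and confirm any endogenous band by knockdown.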